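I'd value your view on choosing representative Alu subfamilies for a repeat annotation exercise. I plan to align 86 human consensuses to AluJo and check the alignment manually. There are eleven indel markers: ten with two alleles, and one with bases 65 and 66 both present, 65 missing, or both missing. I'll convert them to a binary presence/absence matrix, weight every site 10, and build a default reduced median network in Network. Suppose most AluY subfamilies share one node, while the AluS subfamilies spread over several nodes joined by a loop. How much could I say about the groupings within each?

Your network responds only to the eleven indels, so subfamilies share a node whenever their indel patterns match, however many substitutions separate them. AluY subfamilies are young and largely defined by substitutions. You would therefore see one crowded node whether they had substantial internal structure or none. The separate AluS nodes do reflect differences between consensuses, although neighbouring groups may differ by just one event.

One possible concern is the marker at bases 65 and 66. Coding each base separately treats the double deletion as a further step from the single deletion, whereas coding each deletion as its own character treats them as independent. Provided you use two columns, however, both schemes distinguish all three alleles, so neither can change which subfamilies share a node. The choice can only alter connections and distances involving that marker. It could affect the loop if those characters form its edges, which is easily checked by running both codings.

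The loop itself means that some characters cannot all fit one tree with a single change each. Recombination or gene conversion could produce this, but with no recombination at all, one recurrent deletion or ambiguously placed gap could give the same picture. Your manual check reduces the alignment risk, while recurrence remains plausible for short indels. This limits claims about ancestry but matters little for choosing representatives.

You can therefore describe the AluS nodes as groups with distinct indel patterns, leaving their branching order around the loop unresolved. For most of AluY, you can say only that these markers do not separate the subfamilies, which does not make them interchangeable. Take at least one representative per occupied node, then use diagnostic substitutions in the full alignment to choose several within the large AluY node and any crowded AluS node.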